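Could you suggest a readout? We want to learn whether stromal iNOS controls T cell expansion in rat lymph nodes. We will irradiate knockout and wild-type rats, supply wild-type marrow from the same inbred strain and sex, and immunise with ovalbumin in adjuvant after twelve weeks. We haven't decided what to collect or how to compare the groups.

Most people would ask about graft-versus-host disease, but your matched donors deal with that.

I'd look at the assumption that your manipulation changes only one process. Processes share machinery, so an unintended loss easily gets charged to the intended one. Mutations meant to stop ATG2A passing lipids between membranes, for example, can also weaken its grip on them. Your unintended loss could be recruitment, which would masquerade as weak proliferation.

In mice, limited evidence shows that irradiated iNOS-deficient hosts can fail to trap lymphocytes in inflamed nodes while intact knockouts succeed, reversing the apparent effect. In rats that is only a suspicion, so test it. Include immunised and unimmunised animals for both chimeras and both unirradiated genotypes. Collect a fixed set of nodes before effectors leave, and count total, bystander and specific cells. Interpret the specific counts only if each chimera's nodes swell comparably over their own unimmunised baseline.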